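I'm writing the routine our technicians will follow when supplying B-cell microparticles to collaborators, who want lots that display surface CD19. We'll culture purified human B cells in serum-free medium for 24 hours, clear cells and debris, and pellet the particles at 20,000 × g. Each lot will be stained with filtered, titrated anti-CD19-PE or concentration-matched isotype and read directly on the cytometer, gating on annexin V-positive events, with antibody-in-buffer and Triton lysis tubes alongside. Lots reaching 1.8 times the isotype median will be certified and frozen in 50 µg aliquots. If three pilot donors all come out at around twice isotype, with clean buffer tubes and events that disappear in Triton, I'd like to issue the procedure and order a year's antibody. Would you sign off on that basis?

Let's ask what could give us twice isotype without any CD19. Antibody aggregates could, but we filter the reagent and the buffer tubes are clean. Protein complexes or precipitates could, but annexin V binding and loss in Triton together argue that we are looking at membrane particles. A peculiar donor is unlikely when three agree, although a systematic staining error would reproduce just as well.

So we probably have real vesicles that take up more of one antibody than another. To call the difference CD19, we need the isotype to stick to those vesicles exactly as much as anti-CD19 would without its target. Have we measured that? Matching concentration does not match PE loading or the stickiness of different antibodies, and particles from cells kept a day without serum may include apoptotic material that binds protein readily. The buffer tube has no membrane to stick to, while Triton destroys the particle however the antibody was attached. Neither control separates specific from nonspecific binding.

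With a very bright signal we might tolerate that, but here a twofold difference in background would explain everything, and our 1.8 cutoff sits just beneath it. The parent cells certainly carry CD19, and small particles with few copies could truly be this dim. Still, we risk certifying a year's lots with a test that CD19-negative particles would also pass.

We can check this cheaply by making particles from the same donors' purified T cells, using the same procedure, and staining them with both reagents at matched particle counts and within the same scatter gate. If they also approach twice isotype, our ratio cannot certify CD19. If they stay near one and the B-cell particles separate clearly, we can set the cutoff against that negative population.

I would not sign off yet, and I am confident of that even though the lots may prove good. We hold the procedure and the bulk order until that comparison passes.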